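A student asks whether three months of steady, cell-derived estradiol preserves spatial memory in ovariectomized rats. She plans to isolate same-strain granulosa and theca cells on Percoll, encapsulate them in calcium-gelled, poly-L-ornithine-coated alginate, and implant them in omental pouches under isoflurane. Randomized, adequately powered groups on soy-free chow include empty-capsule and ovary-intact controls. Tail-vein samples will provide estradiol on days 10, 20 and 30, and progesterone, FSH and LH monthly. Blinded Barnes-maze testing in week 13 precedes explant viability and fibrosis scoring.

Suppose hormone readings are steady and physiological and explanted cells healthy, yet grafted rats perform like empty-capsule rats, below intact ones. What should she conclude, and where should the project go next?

Interpreting the lack of benefit depends on knowing what exposure the rats received. Estradiol sampling ends on day 30, whereas maze testing falls around days 85 to 91. Roughly two thirds of the treatment period, including the test itself, therefore has no estradiol measurement. Circulating estradiol clears within hours, and some of its effects on hippocampal synapses fade within days, so good early readings cannot establish adequate exposure in week 13.

Healthy explants argue against cell death from hypoxia or rejection, but survival does not guarantee secretion. Estradiol production requires both thecal androgen and granulosa aromatase, and either could decline over several weeks as cells luteinize or dedifferentiate. Luteinized cells could keep progesterone steady while making less estradiol. Stable monthly FSH and LH are more reassuring and make complete graft failure unlikely. However, inhibin and progesterone also contribute to feedback, so a partial decline in estradiol could escape notice.

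Other explanations are weaker. Empty capsules control for surgery and the implant material, soy-free chow limits dietary estrogens, and the better performance of intact rats shows that the maze can detect a relevant difference. Steady secretion might truly be less effective than cyclic secretion, but that interpretation requires evidence that secretion lasted.

She can conclude with reasonable confidence that these grafts did not preserve spatial memory, but claiming that three months of steady estradiol is ineffective risks mistaking declining delivery for biological failure. The one change is to extend estradiol measurement through week 13, starting with any serum remaining from the monthly samples and otherwise using a repeat cohort. If levels fell, the project should turn to sustaining graft output. If they held, the negative result becomes credible, and comparing steady with cyclic replacement is the logical next question.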